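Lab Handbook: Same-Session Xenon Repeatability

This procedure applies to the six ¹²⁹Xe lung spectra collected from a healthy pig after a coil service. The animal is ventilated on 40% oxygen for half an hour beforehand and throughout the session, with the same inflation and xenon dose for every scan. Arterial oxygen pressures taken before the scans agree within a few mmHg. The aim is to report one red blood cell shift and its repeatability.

1. Read the blood gas log first. When oxygen pressure rises between scans, a pig's red cell shift falls, apparently even at full saturation, and pooling would count that response as noise. Here the pressure is steady, so the scans are ordinary replicates and need no oxygen adjustment.

2. Fit all six signals with the lab's usual pig settings, using Lorentzian gas and red cell lines and a Voigt membrane line. Identical processing keeps analysis choices from adding scatter.

3. Reference each red cell peak to the gas peak from the same scan. This removes changes in scanner frequency between acquisitions.

4. Inspect the residuals and plot the shifts in scan order. A failed fit or a steady drift would make a simple summary misleading.

5. Report the mean and sample standard deviation. The mean gives the session's shift, and the standard deviation gives its repeatability under these conditions.

6. File the result with the ventilator settings and blood gases, so that the next service check can be run under matching conditions.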